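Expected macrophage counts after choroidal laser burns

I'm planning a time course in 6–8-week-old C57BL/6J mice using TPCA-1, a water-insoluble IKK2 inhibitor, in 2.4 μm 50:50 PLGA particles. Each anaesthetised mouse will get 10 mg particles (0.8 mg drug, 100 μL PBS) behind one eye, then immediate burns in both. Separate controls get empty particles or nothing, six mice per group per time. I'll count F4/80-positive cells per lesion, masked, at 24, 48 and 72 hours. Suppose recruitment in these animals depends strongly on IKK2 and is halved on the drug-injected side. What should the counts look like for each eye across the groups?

I first wonder whether the TPCA-1 stays on its own side. The load is about 40 mg/kg in a 20 g mouse, which could act systemically if delivered at once. But this PLGA releases over days to weeks, and the drug dissolves poorly. An illustrative 10% first-day burst would supply roughly 4 mg/kg, spread over time and subject to clearance, while tissue beside the depot sees a much higher concentration. A small early effect in the fellow eye is possible, but equal suppression or immune organ damage would need sustained exposure that seems unlikely.

Next I consider the carrier. Macrophages can swallow 2.4 μm particles, and the polymer's acidic breakdown products, residual emulsifier or endotoxin could inflame the orbit. However, the particles lie outside the sclera, acid production should be modest within 72 hours, and diverting enough circulating monocytes to halve lesion counts is implausible. Empty particles control for these effects. I would remove adherent orbital tissue so its macrophages aren't counted.

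The PBS will temporarily push the eye forward, and anaesthesia can dry the cornea and cloud the lens, potentially weakening burns. Empty-particle eyes share this, and lubrication and a confirmed rupture bubble should keep it small. F4/80 also labels resident macrophages and microglia, so halving recruitment may reduce the total by slightly less than half.

I therefore expect counts to rise from 24 hours to their highest at around 48 to 72 hours, with similar values in both eyes of untreated and empty-particle mice. Drug-injected eyes should show about half the recruited cells, with the clearest absolute gap at the later times. Their fellow eyes should be near control levels. With each time's control set to 100, that means roughly 50 to 60 in the drug-injected eye and about 100 in the other five sets of eyes.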